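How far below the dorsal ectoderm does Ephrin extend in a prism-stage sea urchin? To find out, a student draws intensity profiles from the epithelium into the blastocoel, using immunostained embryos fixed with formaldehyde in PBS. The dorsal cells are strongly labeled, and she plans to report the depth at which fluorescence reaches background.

Measured depth equals the depth of the deepest surviving Ephrin-bearing membrane. Most Ephrin signal belongs to cytonemes, basal threads up to 15 µm long. Formaldehyde in PBS or seawater, like methanol, loses these but leaves cell bodies labeled. Her profiles will therefore give nearly zero regardless of the true depth.

It follows that she must preserve the threads by fixing fresh, drained embryos for 20 minutes in cytoskeleton-stabilizing PEM. A starting formula is 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Support is qualitative, so she should confirm preservation with phalloidin before remeasuring.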